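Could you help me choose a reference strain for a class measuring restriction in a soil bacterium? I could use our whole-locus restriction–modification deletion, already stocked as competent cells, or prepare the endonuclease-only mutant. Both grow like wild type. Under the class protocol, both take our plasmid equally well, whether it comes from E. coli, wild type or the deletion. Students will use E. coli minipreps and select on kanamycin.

People usually fear that a deletion strain will be sickly, but yours grows normally. The subtler issue is that students will see only an outcome, which can hide a loss if something compensates. Impaired mice can hang from a grid as long as healthy ones, probably by bringing their tails and hind paws to bear.

In a whole-locus mutant, the compensation can come from a methylation-dependent nuclease, freed from repression when the methyltransferase is deleted. Restriction then looks too weak. For that to affect your class, though, the deletion would have to accept methylated plasmid less well than its own, and less well than the endonuclease-only mutant does. Your mutants behave alike across all three sources, so the whole-locus comparison is adequate.

Use the stocked cells, and have students report fold restriction as the deletion's transformants per microgram divided by the wild type's.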